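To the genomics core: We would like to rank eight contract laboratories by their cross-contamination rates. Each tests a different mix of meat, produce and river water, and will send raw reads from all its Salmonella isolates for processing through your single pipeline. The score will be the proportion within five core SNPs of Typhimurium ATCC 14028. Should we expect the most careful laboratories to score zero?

Reply: Differences between analysis software might seem the main threat, but processing everyone's reads together removes that concern.

What troubles me is using a reference genotype as a tracer of error. A tracer needs to be absent from the incoming material. A heavily distributed strain may already be there, with too few changes to distinguish it from the freezer copy, possibly because new escapes continually occur and then die out.

Descendants of ATCC 14028 occur in livestock, produce and rivers, which supply your samples. A faultless laboratory can therefore score above zero, and your ranking could partly reflect what each contractor receives. You might penalise accurate work and retract valid food findings. I can't give you a background rate to subtract for any one contractor.

We can list the matches, but a near-exact match is not proof of contamination, and each needs its own assessment. Please obtain every laboratory's actual control strains and handling dates. Contamination is unlikely where this strain is absent, and more plausible after simultaneous manual handling. We will search whole assemblies for engineered markers, indicating laboratory origin, and newly acquired natural plasmids or prophages, favouring time outside. Most genomes have neither. Verify the sources of close relatives, and have retained or preferably fresh material cultured independently. Score only independently supported contamination events, and let other matches stand as positives of unresolved source.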